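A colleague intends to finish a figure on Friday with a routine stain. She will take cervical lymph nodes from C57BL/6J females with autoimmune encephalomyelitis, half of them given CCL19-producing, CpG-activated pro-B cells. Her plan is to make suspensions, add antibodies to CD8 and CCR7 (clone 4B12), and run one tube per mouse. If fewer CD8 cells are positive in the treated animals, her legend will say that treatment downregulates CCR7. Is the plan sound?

Split each sample and briefly acid-wash one half before staining. In these nodes, bound CCL19 masks CCR7, and acid largely removes the apparent deficit, so one tube cannot establish downregulation.

She should use 0.2 M acetic acid with NaCl (conventionally 0.5 M; confirm against a stripping protocol), trying 15–60 seconds on ice before neutralizing. Results vary between labs, so she should check against the other half, handled identically in neutral buffer. If only acid lifts the treated cells toward controls, as expected, her legend should say "masking" and her figure should show both halves.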